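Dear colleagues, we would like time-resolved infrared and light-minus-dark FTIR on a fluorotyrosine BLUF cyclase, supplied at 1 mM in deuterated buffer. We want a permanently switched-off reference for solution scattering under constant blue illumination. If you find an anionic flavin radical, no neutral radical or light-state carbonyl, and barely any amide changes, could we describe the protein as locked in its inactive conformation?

We can run both, but you would be inferring an absolute state from two measurements of change. A small change is compatible with having started near the destination. Also, a conversion too slight to see after one pulse can become considerable when the drive is constant and the return slow.

Your protein might thus be partly lit-like before illumination, which would shrink the amide differences, or might accumulate lit state under your lamp at a yield below our detection limit. Either would put active molecules in your reference and make the structural change on activation look too small.

So we couldn't support that description. Probably for these reasons, a cyclase with exactly this signature can be about as catalytically efficient as wild type, and the FTIR would be no confirmation that yours is off. Before booking scattering time, compare its absolute rates with wild type in darkness and constant light. An elevated dark rate would suggest a pre-activated population. Look also for a flavin red shift of a few nanometres under prolonged illumination, which hints at activity. Until you have rates, report only that no light state was detected and backbone changes were small.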